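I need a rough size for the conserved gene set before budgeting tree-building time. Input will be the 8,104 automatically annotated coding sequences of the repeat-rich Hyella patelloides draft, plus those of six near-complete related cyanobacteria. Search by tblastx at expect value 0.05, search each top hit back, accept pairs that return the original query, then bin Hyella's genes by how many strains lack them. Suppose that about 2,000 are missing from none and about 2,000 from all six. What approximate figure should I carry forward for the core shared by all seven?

The bin that corresponds to your core is the one missing from none, since those genes have a reciprocal partner in all six relatives. If that count proved misleading, the likely cause would be that a reciprocal match can pass your check without being a true ortholog.

Mobile elements are the obvious candidates in a repeat-rich draft, especially at an expect value as permissive as 0.05. However, a transposase in another strain returns only one best Hyella hit, so a family of a hundred copies cannot all claim that partner. To enter the core, the same Hyella copy must win in all six comparisons, and mobile families tend to be patchily distributed. Chance matches face the same sixfold hurdle. You would need many hundreds of false entries to alter the budget, and my rough expectation is tens at most.

The error could also run the other way. A duplicated or fragmented Hyella gene can lose the return search to its sibling, and a gap in any assembly removes a real core gene. As an illustration, if each of seven genomes independently lacked 1 to 2% of its genes, you would lose roughly 7 to 13% of the core. That makes the count somewhat conservative but leaves its scale intact, and those genes would not enter a complete seven-strain alignment anyway.

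Carry forward about 2,000 core genes, roughly a quarter of Hyella's 8,104 coding sequences. That means budgeting for about 2,000 seven-sequence alignments, and as many trees if you build one per gene, with some dropping out at alignment filtering. The other 2,000, missing from all six, are Hyella genes without a reciprocal partner in this panel and do not enter that budget.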